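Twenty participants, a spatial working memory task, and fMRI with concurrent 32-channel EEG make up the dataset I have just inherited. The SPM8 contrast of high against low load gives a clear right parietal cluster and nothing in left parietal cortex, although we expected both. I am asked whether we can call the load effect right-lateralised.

Left parietal cortex may never have been analysed. EEG equipment, probably the cables, can darken it enough for SPM to mask it out, and one affected participant suffices. I'll check all masks against the anatomy and mean functional images first. If signal survives in excluded cortex, I'll multiply each person's normalised, smoothed volumes by the grand mean image divided by their own mean, avoiding near-zero divisors, and refit. Support for this is limited, so I'll confirm restored coverage and check whether effects track the darkening before comparing hemispheres directly.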